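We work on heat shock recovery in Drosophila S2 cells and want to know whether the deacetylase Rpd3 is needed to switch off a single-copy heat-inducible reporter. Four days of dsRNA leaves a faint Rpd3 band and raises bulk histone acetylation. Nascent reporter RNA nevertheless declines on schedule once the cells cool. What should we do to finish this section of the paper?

Writing that shutoff is independent of Rpd3 could dismiss an enzyme that is still working at your reporter. Bulk acetylation can rise while the few molecules needed at one promoter continue to reach it.

Follow the promoter itself through recovery. Fix cells before heating, at the end of heating, and at several times until shutoff is complete. Choose those times from cells given an irrelevant dsRNA, since treatment may shift the kinetics. Take RNA and protein from the same flasks and confirm comparable induction.

Perform ChIP for Rpd3, an Rpd3-sensitive mark such as H3K27ac, total H3, and IgG, testing the promoter and a distant locus. Using percent input, calculate residual occupancy as (knockdown minus its IgG)/(control minus its IgG), only where the control is clearly enriched. Express acetylation relative to H3.

Late Rpd3 binding with falling acetylation suggests residual activity. In that case, leave the requirement open and repeat the measurements with a degron or catalytic inhibitor. Claim independence only if shutoff stays normal while local Rpd3 function is suppressed throughout.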